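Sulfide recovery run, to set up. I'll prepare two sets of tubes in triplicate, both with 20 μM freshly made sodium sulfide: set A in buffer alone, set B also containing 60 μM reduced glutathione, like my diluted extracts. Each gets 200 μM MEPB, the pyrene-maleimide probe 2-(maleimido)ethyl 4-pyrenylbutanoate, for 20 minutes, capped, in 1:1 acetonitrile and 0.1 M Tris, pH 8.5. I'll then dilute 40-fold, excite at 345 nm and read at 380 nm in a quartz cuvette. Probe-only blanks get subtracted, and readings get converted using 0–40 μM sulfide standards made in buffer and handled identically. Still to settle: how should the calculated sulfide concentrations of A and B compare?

The obvious expectation is that both sets return 20 μM, since they hold the same sulfide and the probe is in excess. Sulfide can consume up to two maleimides, or 40 μM, and glutathione another 60 μM. That leaves about half the probe unused, so competition should not appreciably lower recovery in B.

What could undo this is the source of the signal. The intact maleimide quenches the pyrene, and fluorescence returns when sulfur adds across its double bond. Glutathione undergoes that same addition, and at pH 8.5 it should be essentially complete well within 20 minutes. For it not to matter, its adduct would have to be nearly dark at 380 nm. There is no good reason to expect that, because 380 nm is ordinary pyrene monomer emission and the quenching group is lost in either case. Nor is glutathione a trace component, at three times the sulfide concentration.

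As a rough estimate, if each sulfide switches on two pyrenes and all are equally bright, B has 100 μM of fluorescent pyrene against 40 μM in A, and would read about 50 μM. If each sulfide switches on only one, B would read about 80 μM. Excimer formation in the doubly substituted sulfide product would weaken its 380 nm signal and increase the overestimate. The exact figure is uncertain, but it probably lies above the top standard.

The probe-only blank and buffer standards contain no glutathione, so neither corrects for this, and dilution reduces both signals equally. I'll add glutathione-only tubes to measure its contribution. For extracts, I'll need to separate the adducts by HPLC or use a sulfide-selective method.

A should read about 20 μM, and B should read substantially higher, probably by twofold or more, despite containing the same amount of sulfide.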